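A fly geneticist might naturally assume that a stalled larva which molts after eating cholesterol has been rescued. But extra cholesterol can push a broadly weakened hormone pathway through one molt, probably using residual enzyme activity, and the animal then stalls again.

A malaria researcher might likewise count mosquitoes with parasite cysts in the gut as future carriers. At high temperatures, however, many of those infections never reach the salivary glands, perhaps because the cysts fail to burst. Both researchers have credited a whole journey on evidence of its first leg.

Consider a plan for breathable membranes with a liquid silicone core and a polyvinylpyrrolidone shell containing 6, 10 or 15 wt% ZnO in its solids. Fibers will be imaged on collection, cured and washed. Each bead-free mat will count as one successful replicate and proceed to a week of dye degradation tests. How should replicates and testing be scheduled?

Success is again being counted at a waypoint, and replication cannot correct a count that omits later failures. Bead-free fibers correspond to the single molt or the gut cyst, while open pores after washing correspond to completed development. Since the shell maintains the shape regardless of the core, the tally will overstate usable membranes. Dye tests will not expose the error, because sealed membranes can degrade dye well.

These shell loadings can leave nearly airtight films, possibly by impeding the cure, so schedule a different sequence. On the first day, spin particle-free mats and begin a 24-hour cure at 100 °C. Next, rinse three times in ethanol and graft from 0.1–0.35 mg/mL ZnO in isopropanol for two hours at 365 nm and 5 mW/cm². Reserve several ungrafted controls, since even these vary widely in permeability. After rinsing and drying, measure airflow at 100 Pa, aiming for a mask-like 80–180 L/(m²·s), before committing the week to dye tests.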